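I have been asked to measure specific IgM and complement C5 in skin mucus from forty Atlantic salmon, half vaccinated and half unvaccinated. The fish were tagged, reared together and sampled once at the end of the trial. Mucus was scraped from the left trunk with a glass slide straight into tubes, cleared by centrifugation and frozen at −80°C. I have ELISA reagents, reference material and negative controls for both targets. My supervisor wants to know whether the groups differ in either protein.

Seeing IgM and C5 together makes me think about collection. When mucus is soaked up and spun out of a material, some proteins can stay behind. Wipes tend to lose C5, gauze tends to lose IgM, and cotton can lose both. With samples like that, I would want split mucus compared against a control without absorbent before trusting one material for both assays.

These samples, though, went from a glass slide straight into tubes. There was no absorbent to retain anything, and scraped mucus is what I would have used as the reference anyway. A comparison of materials would tell me nothing about these tubes. The skin damage from scraping cannot affect a later sample, because each fish was sampled once. I can use the same mucus for both assays and proceed normally.

1. I will thaw the samples on ice, mix them gently and take an aliquot for each ELISA.
2. I will try a few samples first to find dilutions within each curve, starting at 1:2 for IgM.
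3. I will run duplicates, spreading both groups evenly across plates and including blanks, negative controls and a reference dilution curve on each.
4. I will check whether the IgM signals exceed the negative control by three standard deviations. Unvaccinated fish may well be negative, but if the vaccinated fish are also too faint, I will consider an amplified ELISA.
5. I will convert optical densities using the curves, multiply by the dilution factors and average the duplicates, flagging anything below detection.
6. I will compare the groups for each protein with the fish as the unit, reporting the difference and its confidence interval. If many IgM values are undetectable, I will compare the proportions of positive fish.

Every sample came from the trunk, so body position is already matched. My report will state how and where the mucus was collected, and give the concentrations as measured.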